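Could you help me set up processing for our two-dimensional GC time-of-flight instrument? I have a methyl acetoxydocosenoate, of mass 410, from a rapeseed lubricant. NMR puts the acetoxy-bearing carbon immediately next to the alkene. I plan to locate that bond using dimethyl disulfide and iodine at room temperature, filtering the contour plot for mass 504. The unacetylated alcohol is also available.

Change your primary filter to 398. An allylic acetate mainly undergoes replacement by methylthio under these conditions, producing two positional isomers that each keep a double bond. Extra chromatographic resolution cannot make the simple adduct at 504 a major product.

Give the reaction four days, since one achieves little. Add a secondary filter at 492 for tris(methylthio) compounds, but expect only around a quarter of the mixture there. That estimate is thinly supported, so verify it with a standard under your conditions.

Within the 398 spots, find the fragments equal to 86 plus either flanking group's mass. The two groups should total 312. Even cleanly separated spots can come from one precursor, and they define only a three-carbon segment.

To orient that segment, hydrogenate another aliquot over Adams' catalyst before any hydrolysis. Read the oxygen position from alpha cleavage of the acetylated methyl ester, then place the alkene between the other two carbons.

Your free alcohol should chiefly give the normal adduct, at 462, within a day. Avoid acid hydrolysis, which destroys it and leaves mostly the thioethers.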